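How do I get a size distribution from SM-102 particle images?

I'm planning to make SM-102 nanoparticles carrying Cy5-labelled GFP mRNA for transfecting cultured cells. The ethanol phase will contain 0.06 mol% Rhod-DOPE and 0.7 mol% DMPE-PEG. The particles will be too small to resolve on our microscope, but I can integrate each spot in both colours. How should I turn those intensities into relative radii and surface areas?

**Best answer:** Begin with the cube root of rhodamine brightness, and test that choice using your Cy5 channel.

The tempting square root assumes that the dye reports the shell. In MC3 mRNA particles mixed at pH 3.0, however, premixed Rhod-DOPE reports volume, and mRNA signal per rhodamine hardly varies with size. Square roots make particles that differ twofold in radius appear almost threefold apart. That behaviour isn't established for SM-102, which is why you need the test.

Remove bleed-through, correct any evanescent decay, and leave out spots with very little cargo. Fit log dye intensity (y) against log Cy5 intensity (x). Provided loading is uniform, a slope around 1 indicates volume and one around 2/3 indicates surface.

For area, I'd start with 0.35 mol% Atto-488-DMPE-PEG plus 0.35 mol% plain DMPE-PEG, preserving your total. That label tracks radius squared in MC3 particles with 4.65 mol% DSPC. Run the same fit for it, then size with cube roots for a channel near 1 and square roots for a channel near 2/3.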